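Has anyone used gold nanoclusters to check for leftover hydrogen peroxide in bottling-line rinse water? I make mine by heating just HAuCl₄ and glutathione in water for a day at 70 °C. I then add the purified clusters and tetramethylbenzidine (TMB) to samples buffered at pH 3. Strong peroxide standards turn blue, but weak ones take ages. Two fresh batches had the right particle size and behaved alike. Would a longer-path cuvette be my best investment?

Change the synthesis first, since a longer path magnifies the blank too. Those ingredients alone give about pH 2, which produces correctly sized but sluggish clusters. Add seven equivalents of NaOH per gold before heating, and adjust to roughly pH 10. Keep your sample buffer acidic, because only the growth step benefits from base.

With plentiful peroxide, expect something like a thirtyfold faster reaction. That figure is not widely confirmed and may not carry over to trace peroxide, so run your standards and blanks with both preparations at the same gold concentration.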